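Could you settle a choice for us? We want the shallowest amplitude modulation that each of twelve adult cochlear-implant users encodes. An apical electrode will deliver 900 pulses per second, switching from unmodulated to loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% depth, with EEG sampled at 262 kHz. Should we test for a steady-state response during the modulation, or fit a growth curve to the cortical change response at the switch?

Your second option asks for two things: that the modulation be encoded, and that cortex mark its arrival with a measurable wave. Any test with a second hurdle loses the real cases that clear only the first. Virologists meet this when they count a vaccine vector by the damage it does to cultured cells. Infected cells that look nearly normal go uncounted.

For you, the uncounted cases would be depths that are encoded without evoking a wave, and your curve would give inflated thresholds or none. In implant users, the change response does usually vanish below full depth while encoding continues, though nobody knows why.

So take the 40-Hz steady-state response, which often survives at those depths. The implant's artifact shares its frequency, so use the opposite mastoid against Cz and, before filtering, interpolate from 100 µs before each pulse to 900 µs after. Record five minutes each at 34, 37, 40 and 43 Hz, at full depth. The slope of phase lag in degrees against frequency, divided by 360, should give 0.03–0.05 seconds, whereas artifact gives nearly zero. For those who pass, apply Hotelling's T² to about 200 modulated segments per depth, and report the shallowest significant depth as an upper bound on threshold.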